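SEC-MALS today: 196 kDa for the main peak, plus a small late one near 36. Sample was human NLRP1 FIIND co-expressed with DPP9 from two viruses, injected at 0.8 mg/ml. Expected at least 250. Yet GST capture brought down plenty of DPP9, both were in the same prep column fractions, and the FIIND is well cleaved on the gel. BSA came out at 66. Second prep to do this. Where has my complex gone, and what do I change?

Most likely you made only the weak FIIND-DPP9 pair, which fell apart in the MALS run. The stable complex needs a second, free UPA, and even well-cleaved FIIND releases too little because ZU5 and UPA stay together. The 196 kDa peak matches bare DPP9 dimer, 36 kDa fits free FIIND, and BSA clears the calibration. The pair binds in the low micromolar range and you injected about 4 µM, which the column dilutes perhaps tenfold, whereas the prep column was probably more concentrated and dimeric GST strengthens capture through avidity.

1. Add a third virus with SUMO fused directly to UPA at Ser1213, so that cellular proteases expose its native N terminus. Omit AEBSF, PMSF and DPP9 inhibitors, as that end binds in the active site. M1184V FIIND helps limit oligomers.

2. Extra UPA may not be needed in every system, so check against your two-virus prep at 0.8 mg/ml. Expect a double peak and fit each part separately. A leading 250 to 265 kDa fits one FIIND and one UPA per dimer.

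3. Meanwhile, collect both current MALS peaks for a silver-stained gel, then inject at about 1, 3 and 8 mg/ml. A rising mass confirms reversible dissociation. Try 100 to 150 mM NaCl at pH 7.5, with a cold column if possible.

4. If the mass stays flat, too little FIIND may be present. Check the ratio by densitometry, allowing for size, then add a two- to threefold excess of purified FIIND or raise its virus share, though neither replaces free UPA. If GST was still attached on the prep column, its dimer could simply have overlapped with DPP9.

For structural work, keep the three-component sample concentrated with excess FIIND. For cryo-EM or mass photometry, crosslink lightly before diluting, for example with 0.5 mM BS3 in HEPES for 30 minutes.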